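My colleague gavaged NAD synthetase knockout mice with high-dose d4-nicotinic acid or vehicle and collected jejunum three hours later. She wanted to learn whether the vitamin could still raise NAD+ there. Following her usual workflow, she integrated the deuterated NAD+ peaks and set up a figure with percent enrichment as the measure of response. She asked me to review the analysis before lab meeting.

Enrichment could miss nearly the entire response. BST1 can trade the deuterated base of nicotinic acid riboside for the mouse's own nicotinamide, producing unlabeled nicotinamide riboside, which needs no synthetase to become NAD+. I asked her to include M+0, convert every isotopologue to pmol per milligram, and subtract vehicle means from dosed means, with confidence intervals. The change in total NAD+ answers her question. If unlabeled NAD+ accounts for a rise, and labeled nicotinic acid riboside and unlabeled nicotinamide riboside also increase, the pattern supports synthesis through that trade.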